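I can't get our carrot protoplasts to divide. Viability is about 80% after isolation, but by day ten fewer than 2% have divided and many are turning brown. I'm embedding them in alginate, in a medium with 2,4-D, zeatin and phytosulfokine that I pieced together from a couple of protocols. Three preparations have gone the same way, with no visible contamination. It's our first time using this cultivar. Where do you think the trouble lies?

My best bet is the culture conditions, starting with cell density, though the symptoms alone can't prove it. Carrot protoplasts divide poorly when sparse and can brown when crowded. Aim for about 4 × 10⁵ per mL after mixing with alginate, remembering that equal volumes halve your count. Keep the layers thin and the liquid shallow, and culture in darkness at 24 to 26 °C.

Next I'd suspect the composite medium. Follow one published carrot recipe intact, such as the CPP medium used by Grzebelus and colleagues, which has Kao and Michayluk salts, about 0.4 M glucose, 0.1 mg/L 2,4-D and 0.2 mg/L zeatin at pH 5.6. Add phytosulfokine at 100 nM. Filter sterilise it, because autoclaving that much glucose in medium produces toxic compounds. Renew it about every ten days, or sooner if browning starts.

The cultivar comes third, since carrot genotypes differ widely in their willingness to divide. Damage during isolation or embedding is also possible, as 80% viability only shows that the cells were alive at that point. Use leaves from young plantlets grown in vitro, digest no longer than necessary, and rinse off the calcium setting solution once the gel is firm.

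To separate these in one run, prepare your cultivar alongside a responsive one, such as Dolanka, and put each in your medium and the published one at 2 and 4 × 10⁵ per mL. Check viability after embedding and on days one and three, and stain for new walls with calcofluor on day three. An early crash points to handling or osmotic stress. Living cells that build walls but stall point to density, hormones or genotype. Cells turning oval are an encouraging early sign.

If only the reference divides, try protoplasts from an embryogenic suspension of your cultivar, or switch cultivars if the project allows. Keep your current dishes to day 21 with fresh medium, since slow genotypes can start late.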